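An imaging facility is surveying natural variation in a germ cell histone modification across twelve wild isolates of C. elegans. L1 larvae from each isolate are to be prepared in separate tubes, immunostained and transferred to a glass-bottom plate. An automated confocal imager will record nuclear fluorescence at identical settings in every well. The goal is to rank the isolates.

Each well's signal arises from antibody entering larvae that were opened with SDS-DTT and pronase before fixation. Brightness therefore reflects access as well as abundance.

**1. Should digestion time be standardized like exposure time?**

No. Outwardly normal strains can require anywhere from 7 to 30 minutes, and genotype is no guide. A brief shared treatment could rank isolates by permeability, while a lengthy one could destroy those that open early. Automated imaging corrects neither problem.

**2. How do you decide when an isolate is ready?**

Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, with a few passes through a 25-gauge needle each minute. View a droplet from each tube every few minutes. When fragments and single cells, resembling dust at 100×, start accumulating, add 900 µL L-15 with fetal bovine serum to that tube.

**3. Where does an unstained isolate rank if it stayed whole for 30 minutes?**

It receives no rank. Occasionally a strain resists that long, and its darkness says nothing about the modification.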